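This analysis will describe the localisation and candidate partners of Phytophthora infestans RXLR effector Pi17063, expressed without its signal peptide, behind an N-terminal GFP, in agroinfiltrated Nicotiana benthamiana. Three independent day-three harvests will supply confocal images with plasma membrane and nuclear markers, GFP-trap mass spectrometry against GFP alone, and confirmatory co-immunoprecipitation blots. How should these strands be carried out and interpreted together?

RXLR effectors are modular: the N-terminal signal peptide and RXLR region serve secretion and delivery, while activity in the host usually resides in the C-terminal domain. GFP could give misleading results if it obstructed that domain, but here it replaces the signal peptide, with the RXLR region acting as a spacer and the C-terminus left free. The fusion is therefore a sound reporter of location and partners.

Localisation will be assigned from line profiles against both markers, consistent across all three harvests. Anti-GFP blots will confirm intact fusion, since free GFP fills the cytoplasm and nucleus. Proteins reproducibly enriched over GFP alone by mass spectrometry will become candidates, ranked by enrichment and peptide support, with priority for those sharing the effector's compartment. Leading candidates will count as confirmed if they co-immunoprecipitate with GFP-Pi17063 but not GFP, given comparable inputs.

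Where all three strands agree, we will report that Pi17063 associates with that host protein, directly or within a complex, most likely at the imaged site.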